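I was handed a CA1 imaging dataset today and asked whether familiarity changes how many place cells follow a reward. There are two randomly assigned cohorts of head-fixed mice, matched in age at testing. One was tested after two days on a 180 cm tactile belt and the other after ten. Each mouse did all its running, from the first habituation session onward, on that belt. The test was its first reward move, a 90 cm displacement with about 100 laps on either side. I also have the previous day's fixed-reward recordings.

The usual approach is to compare less familiar with more familiar and credit the difference to experience, which goes wrong when the less familiar belt is also the animal's second environment. Goal referencing can dominate a second belt and outlast matched training, so order can pass for novelty. Evidence for that is limited and labs disagree. With two belts, I would check for it here by retesting the second after equal laps.

But these mice have only ever run on one belt. Environment order cannot differ between cohorts, and neither has an earlier reward move behind it. The ordinary comparison is right, and I will go ahead with it.

1. I will keep cells with reliable fields both before and after the move, and find each cell's peak in both blocks.
2. From the peak change Δ, I will calculate the circular shift d = min(|Δ|, L − |Δ|), with L = 180 cm.
3. I will set the tolerance w where the shift histogram from the fixed-reward recordings drops to chance, probably near 15 cm.
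4. Cells with d ≤ w will count as space-referenced, those with d ≥ L/2 − w as goal-referenced, and the rest as intermediate. At w = 15 cm, the cutoffs are 15 and 75 cm.
5. I will report all three fractions for every mouse, since the intermediate group may be large. Random remapping would put 2w/L, about one sixth, in each referenced class.
6. As a check without thresholds, I will correlate population vectors across blocks, aligned first by belt position and then by position relative to reward. I will also plot where the goal-referenced fields lie.
7. I will compare the cohorts with the mouse as the unit.

I can read a reliable difference as an effect of training on this belt, and I need no extra sessions.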